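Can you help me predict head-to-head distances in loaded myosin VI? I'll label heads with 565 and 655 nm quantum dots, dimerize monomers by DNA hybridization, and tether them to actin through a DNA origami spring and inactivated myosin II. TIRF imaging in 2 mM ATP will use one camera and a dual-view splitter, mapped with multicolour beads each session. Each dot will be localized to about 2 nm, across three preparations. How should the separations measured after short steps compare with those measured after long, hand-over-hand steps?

In a long, hand-over-hand step, the rear head travels roughly 70 nm, passes its partner and binds about one actin half-repeat ahead. In a short, inchworm-like step, it travels only about half as far and lands beside its partner. Load from the spring should make this adjacent binding more frequent, while the actin lattice still largely sets the spacings.

Your measurement can separate these states. Two 2 nm localizations give about 3 nm of uncertainty in a separation, and bead mapping should add only a few nanometres. That error and the offsets of the dots will inflate distances near zero, but both are small beside a difference of roughly 25 nm. When sorting events, keep steps that start from adjacent heads separate, since these reopen the gap.

Expect clearly smaller separations after short, inchworm-like steps, roughly 10 nm with the heads nearly side by side, compared with roughly 35 nm after long steps.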